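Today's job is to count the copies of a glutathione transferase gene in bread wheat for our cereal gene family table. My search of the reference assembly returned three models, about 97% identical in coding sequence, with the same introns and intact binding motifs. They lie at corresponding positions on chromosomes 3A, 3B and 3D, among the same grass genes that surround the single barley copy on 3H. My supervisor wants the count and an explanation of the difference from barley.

Do these three belong to the host? Near-identical genes with matching neighbors can be cargo in repeated copies of a large endogenous DNA virus, even with introns and good motifs. I would pursue that if they shared a long inserted block at otherwise unrelated locations. Mine occur once per subgenome, in the ancestral neighborhood that barley also retains. That is what hexaploidy predicts, so I will proceed with ordinary homoeolog assignment.

I will search the genomic sequence of both species with the protein to catch unannotated copies, then check the three models against transcript evidence. Next I will confirm reciprocal best matches between subgenomes and build a tree that includes barley and the available wheat progenitor sequences. Each copy should group with its corresponding donor lineage.

If that holds, the table gets three host genes forming one homoeologous triad, orthologous to the single barley gene. I will attribute the difference to allopolyploidy and record no additional gene duplications.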